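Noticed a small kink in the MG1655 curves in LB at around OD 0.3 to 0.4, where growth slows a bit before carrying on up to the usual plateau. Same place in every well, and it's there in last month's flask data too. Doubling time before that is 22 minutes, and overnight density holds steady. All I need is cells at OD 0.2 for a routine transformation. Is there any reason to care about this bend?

No, the bend is normal for MG1655 in LB, and you can go ahead and harvest at OD 0.2. LB contains very little sugar, so the cells grow mainly on amino acids and peptides. Balanced exponential growth ends at around OD 0.3 as the most easily used nutrients run low, and growth continues more slowly on what remains. A 22-minute doubling time, a steady overnight density and the same shape in wells and flasks all describe a healthy culture.

For the transformation, dilute a fresh overnight 1:200 into warm LB, fill the flask to no more than a fifth of its volume, and shake at 37 °C and 200 to 250 rpm. Start checking after an hour and expect to reach 0.2 at around 90 minutes. Go by a 1 cm cuvette reading, since an uncorrected plate reader value of 0.2 usually means a noticeably denser culture. Overshooting to 0.3 or 0.4 is fine for routine work.

If you are using calcium chloride, chill the culture for ten minutes, spin it cold, and resuspend gently in half the original volume of ice-cold 100 mM calcium chloride. Leave it on ice for 30 minutes, spin again, and resuspend in a twentieth of the original volume. The pellet will be small at this density, so mark the outward side of the tube.

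Give 50 to 100 µl of cells 10 to 50 ng of plasmid, leave them on ice for 30 minutes, heat shock at 42 °C for 45 seconds, and return them to ice briefly. Let them recover for an hour in SOC before plating. Electroporation is the better choice if DNA is scarce or the plasmid is large.

Expect fewer colonies than you would get with a cloning strain. MG1655 also has active EcoKI restriction, so plasmids containing its sites transform better when prepared from DH5α, which methylates them, than from TOP10 or DH10B, which do not.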